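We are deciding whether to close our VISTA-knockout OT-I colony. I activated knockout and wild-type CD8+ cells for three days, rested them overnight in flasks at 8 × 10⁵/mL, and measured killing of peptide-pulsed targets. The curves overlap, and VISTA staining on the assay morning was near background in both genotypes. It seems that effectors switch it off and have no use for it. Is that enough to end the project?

Matching curves like these can arise when wild-type cells lose their VISTA before meeting any targets. Mouse CD8+ blasts reseeded under about 3 × 10⁶/mL lose surface expression within 24 hours, whereas crowded ones retain it for 72 hours or more. Your rest probably left both genotypes without it, so keep the colony until you have repeated the comparison.

1. Stain both genotypes before resting them.
2. After every wash, resuspend both to the same density, at least 3 × 10⁶ live cells/mL. Twelve million cells get no more than 4 mL.
3. Rest them in 96-well plates, starting with 200 µL per well, and exchange part of the medium if it yellows.
4. Include some wild-type wells at your old density, since the threshold has support from only one laboratory.
5. If your effector-to-target ratios require dilution, dilute immediately before mixing and keep the assay short. Loss can begin within hours.
6. Stain parallel wells when killing starts and ends.

Equal killing argues against a role in this assay only if wild-type cells remained positive.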